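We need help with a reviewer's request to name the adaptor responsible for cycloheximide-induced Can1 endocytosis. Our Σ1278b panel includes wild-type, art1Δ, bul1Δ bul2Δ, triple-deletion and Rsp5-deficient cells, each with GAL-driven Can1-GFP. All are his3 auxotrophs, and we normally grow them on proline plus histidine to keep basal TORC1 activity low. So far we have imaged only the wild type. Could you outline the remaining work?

Change the medium before imaging the mutants. Cycloheximide can clear Can1 from proline-grown cells lacking all three adaptors, which would give your reviewer a false negative. The supporting data are sparse, so include your triple mutant on proline if you want to verify this.

First, restore HIS3 so that you can grow the panel without histidine, lysine or arginine. These are Can1 substrates and may make the response look Art1-dependent.

Next, move to pH 6.1 minimal medium whose only nitrogen is 10 mM ammonium sulfate. You can afford the higher baseline because cycloheximide pushes TORC1 above it.

Follow galactose induction with an hour in 3% glucose and three hours with or without 50 µg/mL cycloheximide. Measure each cell's ratio of mean membrane to mean internal fluorescence. The decrease should persist without Art1 and essentially disappear without Bul1/2. Support this with a 30-minute blot for Bul-dependent ubiquitin conjugates.

If the reviewer insists on proline, replace the drug with ammonium and use ypt6Δ derivatives to stop Can1 returning to the surface. State the medium beside each conclusion.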